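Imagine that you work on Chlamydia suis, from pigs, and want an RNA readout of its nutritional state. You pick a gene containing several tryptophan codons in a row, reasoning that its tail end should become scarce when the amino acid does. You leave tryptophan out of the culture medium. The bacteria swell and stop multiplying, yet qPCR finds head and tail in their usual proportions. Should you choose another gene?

You can't tell yet. In its relative, C. trachomatis, that medium can trigger persistence and boost trpRBA a hundredfold while ytgCR keeps its tail. Losing the tail takes harsher starvation. That evidence is narrow, so test your own species. Titrate indolmycin into the tryptophan-free medium to block tRNA charging, keep fed and vehicle controls, and compare 2^(Ct5′ − Ct3′). Crucially, establish a control that actually loses downstream RNA, trying ytgD relative to ytgA first. Until that control falls, however sick the bacteria look, your negative applies only to medium withdrawal.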